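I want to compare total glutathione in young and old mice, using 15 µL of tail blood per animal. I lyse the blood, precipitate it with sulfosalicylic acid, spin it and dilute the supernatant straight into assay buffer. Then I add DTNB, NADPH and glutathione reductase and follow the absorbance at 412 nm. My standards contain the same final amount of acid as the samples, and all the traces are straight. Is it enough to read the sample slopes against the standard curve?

Yes, the ordinary calculation is right for your samples.

This assay can lose much of its signal when people measure the disulfide alone. They block reduced glutathione with N-ethylmaleimide and then extract the excess with an organic solvent. If the extract is a large part of the reaction, dichloromethane treatment costs about half the reductase rate, which is why octanol is preferred for that job. Your supernatant goes straight into buffer and never meets an extraction solvent, so this problem cannot arise. Precipitating acid can also slow the enzyme, but your standards already match the samples in that respect.

Subtract the reagent blank slope from every rate, since the reductase slowly reduces DTNB even without glutathione. Divide each net sample rate by the calibration slope and multiply by the dilution factor. Report the total as reduced glutathione equivalents, counting each disulfide as two if you used it as the standard. Keep everything at one temperature, stay within the calibrated range, and include both age groups on every plate.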